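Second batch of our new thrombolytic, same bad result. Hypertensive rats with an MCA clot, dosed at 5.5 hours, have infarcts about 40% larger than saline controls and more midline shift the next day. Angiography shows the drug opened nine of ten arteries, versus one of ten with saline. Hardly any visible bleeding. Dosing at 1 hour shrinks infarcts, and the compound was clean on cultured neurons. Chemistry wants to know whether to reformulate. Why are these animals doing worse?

Most likely the drug works and late reperfusion is doing the harm. By 5.5 hours little tissue is salvageable, and restoring hypertensive flow through damaged vessels can drive edema and further injury, even without bleeding. Infarcts can then exceed those of permanent occlusion, which is effectively what your saline controls have. This doesn't happen in every model, so check it in yours, but I wouldn't reformulate yet.

- Test this with mechanical occlusion, either reopened at 5.5 hours or left blocked, each with drug or vehicle. Harm from reopening alone confirms reperfusion injury.
- Extra harm with drug over the matching vehicle group suggests vascular toxicity, which neuron cultures would miss. That would justify a lower dose or chemistry changes, with alteplase as a comparator.
- Recalculate infarcts with edema correction, since swelling may explain part of the 40%, and stain existing sections for IgG leakage.

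If reperfusion is responsible, define the window by dosing at 2, 3 and 4 hours, then test whether controlling blood pressure extends it.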